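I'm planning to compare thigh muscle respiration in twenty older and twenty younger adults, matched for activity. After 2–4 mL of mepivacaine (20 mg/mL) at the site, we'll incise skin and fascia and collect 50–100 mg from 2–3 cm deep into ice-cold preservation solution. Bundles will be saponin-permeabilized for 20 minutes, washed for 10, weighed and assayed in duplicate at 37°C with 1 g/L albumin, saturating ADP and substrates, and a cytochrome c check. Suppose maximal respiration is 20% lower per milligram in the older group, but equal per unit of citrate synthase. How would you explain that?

Respiration per milligram is the product of the amount of mitochondrial material in the tissue and the respiration of each unit of that material. Taking citrate synthase as the marker of amount, a 20% fall in the first quantity with an unchanged ratio implies about 20% less citrate synthase per milligram.

The anaesthetic deserves consideration, since mepivacaine at 20 mg/mL is roughly 70–80 mM and local anaesthetics can inhibit or uncouple mitochondria at millimolar concentrations. However, it is normally placed in the skin and down to the fascia, whereas the sample comes from 2–3 cm deep. Any drug reaching the sample is reversibly bound and is then diluted through preservation solution, permeabilization, washing and an albumin-containing chamber. To explain the result, it would have to survive those steps and inhibit older muscle about 20% more. Even then, inhibition should lower respiration per unit of citrate synthase, which is unchanged. It is therefore an unlikely cause, and keeping the injection out of the muscle is sufficient precaution.

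A more plausible contributor is the composition of the weighed bundle. Extra fat, connective tissue or retained water would lower both respiration and citrate synthase per milligram. To explain everything, such material would have to displace a fifth of the fibre mass, which is unlikely in cleaned, consistently blotted bundles from activity-matched adults, although a small contribution is possible.

The likeliest explanation is that the older muscle contains about 20% less mitochondrial material per milligram, with preserved maximal respiration per unit of that material. Provided the cytochrome c responses are small in both groups, there is no evidence of an intrinsic defect in maximal capacity with these substrates. A second content marker, such as cardiolipin or mitochondrial volume density, would strengthen that reading.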